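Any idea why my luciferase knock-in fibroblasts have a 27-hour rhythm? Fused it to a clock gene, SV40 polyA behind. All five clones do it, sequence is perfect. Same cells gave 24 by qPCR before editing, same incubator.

I'd suspect the SV40 polyA first. Putting it behind luciferase displaces the gene's own 3' UTR, removing elements that control message decay and translation. That can change how much clock protein is made, and so the period, even when the sequence is perfect. Five clones agreeing also points to the design.

Before rebuilding, run a qPCR time course on one clone and the parent together, using the same synchronisation and recording medium. Sample BMAL1 and NR1D1 every four hours for three days, since short courses struggle to distinguish 24 from 27 hours. Include primers in the tagged gene's unaltered coding region to see whether its level has shifted from the parent's, which luminescence cannot tell you. RNA is only a proxy, so also blot for the native protein across a cycle if you have an antibody.

If only the clone runs long, remove the SV40 polyA and any selection cassette so that the native UTR follows the luciferase stop codon. If the polyA already sits between loxP or FRT sites, recombinase may be all you need. Should the period stay long, the fusion is probably altering the protein's turnover, so try a 2A-separated luciferase or put a lentiviral Bmal1 promoter reporter into the parent.

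If clone and parent match in period by qPCR, look at the recording conditions and analysis. Check the actual temperature and evaporation in the dish, detrend the traces and exclude the first day, when the acute response to synchronisation can distort the fit.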